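Would you judge how still someone lay in a brain scanner after deleting their worst movements? That is what happens when researchers remove corrupted frames and average head motion over the rest. A restless person can look ordinary, and the data seem clean until you also ask how many frames went missing.

The broad point is that a summary of what remains can't tell you what has left. Let's take that reasoning to a very different instrument.

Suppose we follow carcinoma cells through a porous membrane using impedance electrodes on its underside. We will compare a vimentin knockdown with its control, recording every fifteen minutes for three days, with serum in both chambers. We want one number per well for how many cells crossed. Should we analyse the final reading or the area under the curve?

The electrodes sense attached cells, so those are our retained frames. Any cell that lets go is deleted from the signal, with no record kept. If knockdown weakens attachment, both summaries could read low, and we might announce that it prevents crossing. Frequent readings won't help, because arrivals and departures can cancel.

We know from ordinary transwells that cells cross and then fall into the lower chamber, and that this knockdown can increase the number that fall. On an electrode surface, we should suspect it and check. Before choosing either summary, stop separate wells at 24, 48 and 72 hours. Count the underside cells, then the floating and settled cells below, all as whole-well totals. If the lower chamber contributes appreciably in either group, make the summed cell count your measure of crossing.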